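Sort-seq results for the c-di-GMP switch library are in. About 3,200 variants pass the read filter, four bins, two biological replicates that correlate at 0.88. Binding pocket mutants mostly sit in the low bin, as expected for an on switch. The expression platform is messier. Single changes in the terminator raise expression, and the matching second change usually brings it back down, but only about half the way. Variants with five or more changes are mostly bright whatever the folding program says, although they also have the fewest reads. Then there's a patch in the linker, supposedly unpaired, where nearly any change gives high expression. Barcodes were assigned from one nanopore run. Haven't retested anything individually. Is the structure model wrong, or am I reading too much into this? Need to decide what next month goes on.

Your model is probably mostly right, with the linker as the one real challenge to it. I'd spend next month on individual retests and checking the barcode assignments before building another library.

The pocket and terminator mutants behave as predicted. Partial rescue is common, because a replacement pair changes stacking and folding kinetics, and the same bases may also pair in the antiterminator.

The bright, heavily mutated variants say least about your model. Several flipped pairs can weaken a terminator even with pairing, GC content and U tract preserved, so a good predicted fold doesn't guarantee termination. Also, low counts make bin estimates noisy, and nanopore errors can create false mutations or hide deletions. Your replicates share one barcode map, so their agreement can't validate it. Spend the first few days requiring a clear consensus from at least 10 to 20 nanopore reads per barcode, raising the sorting cutoff to about 100 reads, and comparing independent barcodes for the same variant where you have them. Fit the model to singles and doubles for now.

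If the linker patch survives that, it probably does something that keeps expression low, since nearly any change disrupts it. My first guess is an unmodelled pairing that stabilises the off state, followed by a pause site that affects the decision timing, then an RNA decay element. Look for a complementary stretch whose mutants are also bright, and for covariation in homologues.

Then build about 25 sequence-verified constructs, covering wild type, a binding-dead control, two terminator sets (both singles and the double), four linker mutants, two of those in the binding-dead background, and four heavily mutated variants. Tolerance to stem changes is hard to predict, so include terminator-only versions of wild type, the doubles and the heavily mutated variants, deleting the aptamer and the antiterminator's upstream strand. More leak than wild type there means terminator damage, while a normal terminator in a bright switch points to folding with upstream sequence. Measure them all by flow cytometry in triplicate at low and high c-di-GMP, using phosphodiesterase and cyclase expression. This also shows whether the halfway rescue is an effect of having only four bins.

Linker mutants that stay bright without binding have lost the off state, so use the last week for compensatory mutations in the candidate partner. If they still need ligand, or no partner emerges, use single-round transcription to examine pausing and dose response.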